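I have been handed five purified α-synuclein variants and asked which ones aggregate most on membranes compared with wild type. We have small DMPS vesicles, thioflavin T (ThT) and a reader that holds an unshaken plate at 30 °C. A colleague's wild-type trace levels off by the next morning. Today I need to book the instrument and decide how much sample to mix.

I'll book 600 h and record at least 400 h. Slow variants can sit at baseline or on temporary plateaus for 200–300 h, then outshine wild type fiftyfold or more, so a weekend run could rank them backwards. I'll keep the wild-type plateau below 1% of the detector range so that late rises fit. Structure can change under a flat trace, so I need circular dichroism at the start, plus spare wells for spectra and electron microscopy at 200, 400 and 600 h. I'll rank at several shared times, remembering that brightness isn't yield.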